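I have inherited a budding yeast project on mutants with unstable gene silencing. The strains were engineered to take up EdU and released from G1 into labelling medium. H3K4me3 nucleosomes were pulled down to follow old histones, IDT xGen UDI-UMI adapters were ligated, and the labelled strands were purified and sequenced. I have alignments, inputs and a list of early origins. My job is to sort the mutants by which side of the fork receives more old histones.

First I must set the score's direction to suit the adapters, which means using **(R − F)/(R + F)** for forward (F) and reverse (R) read 1 counts. In this kind of library, xGen UDI-UMI adapters reportedly deliver the strand complementary to the one captured. That concerns library preparation, so I have no reason to think yeast is exempt. With the familiar F − R numerator, every biased mutant could land in the wrong group while the replicates agreed perfectly.

I need to read the inherited code too, because a second swap would undo the correction.

The report offers no mechanism, and I want an anchor of my own. I will ask for an mcm2-3A sample prepared with the same adapters, since that yeast mutant is known to leave parental histones mainly on the leading strand. It should score below zero left of origins and above zero to their right. Window sizes meant for mouse cells will need shrinking for closely spaced yeast origins, but I will classify nothing until the control points the right way.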